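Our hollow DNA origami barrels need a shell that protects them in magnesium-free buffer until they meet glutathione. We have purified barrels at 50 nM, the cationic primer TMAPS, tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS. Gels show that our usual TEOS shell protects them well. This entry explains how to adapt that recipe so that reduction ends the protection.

Replace all of the TEOS with BTDS, and increase both dose and time. Even as the minor ingredient, TEOS can leave a shell that resists glutathione, probably because it forms an uncleavable network before much of the bulkier BTDS joins.

1. Multiply barrel concentration by volume and by nucleobases per barrel, because doses are set per mole of nucleobases.
2. Add a sixfold excess of TMAPS to prime the DNA.
3. Add undiluted BTDS at 125-fold excess and rotate for four days. BTDS grows too slowly for the 15-fold excess and six hours that suit TEOS.
4. Incubate portions with and without fresh 10 mM glutathione for three hours, then wash. This separates degradation from poor protection.
5. Transfer both to magnesium-free Tris-acetate-EDTA for at least three hours, alongside bare and TEOS-coated barrels. Only bare and reduced BTDS barrels should appear broken on a gel.
6. Raise dose and time if unreduced barrels fail, since their shell is insufficient.

Evidence on blends is thin and laboratories report mixed outcomes, so put any blend through steps 4 and 5.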